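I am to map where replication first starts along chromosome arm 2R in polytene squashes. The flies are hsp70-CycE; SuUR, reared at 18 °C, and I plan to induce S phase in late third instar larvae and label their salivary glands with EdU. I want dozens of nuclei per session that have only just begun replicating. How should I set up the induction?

Temperature matters most, so I will set the bath to 35 °C. In these glands, the standard 37 °C shock scatters S-phase entry, and full labeling takes roughly two to three hours, which would leave me a mixture of stages. After 35 °C, every nucleus is replicating by 90 minutes. I will pick larvae about to pupate, pulse them for 30 minutes, and let them recover at room temperature. Since I want the earliest sites, I will dissect 70 minutes after the pulse, label in 4 µM EdU for 7–10 minutes, and fix immediately.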